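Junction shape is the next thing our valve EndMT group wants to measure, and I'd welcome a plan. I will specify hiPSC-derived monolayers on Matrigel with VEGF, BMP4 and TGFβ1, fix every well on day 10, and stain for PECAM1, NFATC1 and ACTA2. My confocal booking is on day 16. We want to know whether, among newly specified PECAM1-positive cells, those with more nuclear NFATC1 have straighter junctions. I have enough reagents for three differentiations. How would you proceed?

A hasty result from this recipe goes wrong when day-10 staining is taken to describe cells that then live for another six days. Such monolayers can lose PECAM1 and NFATC1 and become mesenchymal by day 16 without induction. Results differ between labs, which is why people running induction assays check their untreated wells at the endpoint.

Your cells, however, are all fixed on day 10, and your question is about that day. They cannot respond to earlier growth factors, change in maintenance medium or be overgrown while they wait for the microscope. The staining describes exactly the population you care about, so the usual approach is right.

Acquire all images with the same settings. Outline the PECAM1-positive cells and measure nuclear NFATC1 intensity in each. Score each junction's straightness as its end-to-end distance divided by its traced length, and average the scores for each cell. Then relate straightness to NFATC1 within each differentiation, treating the three differentiations as your replicates.

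Keep your three-factor recipe, fix on day 10 and image as booked.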